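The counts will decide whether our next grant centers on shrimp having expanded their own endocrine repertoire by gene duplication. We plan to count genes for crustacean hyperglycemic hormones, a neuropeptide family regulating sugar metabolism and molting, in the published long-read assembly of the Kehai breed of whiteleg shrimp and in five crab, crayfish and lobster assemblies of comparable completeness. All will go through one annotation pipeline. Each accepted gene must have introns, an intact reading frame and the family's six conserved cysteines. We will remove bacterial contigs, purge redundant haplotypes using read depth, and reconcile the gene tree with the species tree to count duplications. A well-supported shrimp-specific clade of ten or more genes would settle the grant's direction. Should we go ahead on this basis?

Shrimp genomes are repetitive and highly heterozygous, so alleles can masquerade as duplicates, but purging haplotypes by depth should handle most of that. Uneven gene discovery is also unlikely to create a large difference when comparably complete assemblies share one pipeline. Requiring introns, intact frames and six cysteines removes processed copies and obviously decayed genes.

That leaves the question of whose genes you are counting. A genome keeps acquiring DNA, some of which multiplies after arrival. Penaeid shrimp carry endogenous nimaviruses, large DNA viruses related to white spot syndrome virus. The Kehai assembly contains multiple copies of one, and its cargo includes sequence from the hyperglycemic hormone family. These viruses can also carry host-like genes with introns.

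Consider how such a gene would fare in your pipeline. It could retain its introns, reading frame and cysteines. It is not bacterial, and copies inserted at different sites are not redundant haplotypes. Because those copies descend from one viral gene, they would group together with strong support, and if the other five species lack the element, reconciliation would label their branching as shrimp-specific duplications. Ten viral copies could thus meet your criterion without the shrimp having added a hormone to its own repertoire. Penaeids also have real expansions in this family, so your hypothesis may well hold, but clade size and support cannot distinguish the two histories.

I would run the counts, but let them decide the grant only after checking each candidate's genomic neighborhood. Examine tens of kilobases on either side in the unmasked assembly, looking for nimavirus genes or a larger repeated element, with long reads confirming the connection to ordinary shrimp sequence. Then apply your threshold of ten only to copies in clear host context, leaving viral and unresolved copies out. I am fairly sure the risk is real in this assembly, though I cannot predict whether removing those copies will change your decision.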